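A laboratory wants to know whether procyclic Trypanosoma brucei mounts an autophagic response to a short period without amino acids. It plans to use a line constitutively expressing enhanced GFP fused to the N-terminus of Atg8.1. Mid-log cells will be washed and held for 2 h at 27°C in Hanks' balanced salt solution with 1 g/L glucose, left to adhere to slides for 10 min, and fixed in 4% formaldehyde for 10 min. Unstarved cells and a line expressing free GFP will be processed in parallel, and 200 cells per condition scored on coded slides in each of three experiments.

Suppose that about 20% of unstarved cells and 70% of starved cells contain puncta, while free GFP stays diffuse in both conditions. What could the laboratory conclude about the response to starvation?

The laboratory could conclude that 2 h of starvation strongly increases the recruitment of Atg8.1 into autophagosome-like structures, which is good evidence of an autophagic response. The proportion of cells with puncta rises 3.5-fold, and the 20% in unstarved cells is consistent with basal autophagy.

Atg8 is conjugated to phosphatidylethanolamine on forming autophagosomes, so a shift from diffuse to punctate fluorescence is the expected sign of induction. Free GFP stays diffuse, which shows that the puncta depend on Atg8.1 and are not a general effect of starvation or fixation on GFP. With 600 cells scored blind per condition, a gap of 50 percentage points is far beyond counting error, provided the three experiments broadly agree.

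GFP is roughly twice the size of Atg8.1, so could the tag be responsible? It would have to make the protein cluster specifically during starvation, because the same fusion is present in the unstarved cells, where it is mostly diffuse. Enhanced GFP has only a weak tendency to self-associate, and expression is unlikely to rise during 2 h without amino acids. The N-terminal position also leaves the C-terminal glycine available for lipidation. The tag is therefore not a credible explanation for the increase.

The counts measure the presence of these structures, rather than their rate of degradation, and they support the conclusion that procyclic cells respond to short starvation by accumulating Atg8.1-positive autophagosomes.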